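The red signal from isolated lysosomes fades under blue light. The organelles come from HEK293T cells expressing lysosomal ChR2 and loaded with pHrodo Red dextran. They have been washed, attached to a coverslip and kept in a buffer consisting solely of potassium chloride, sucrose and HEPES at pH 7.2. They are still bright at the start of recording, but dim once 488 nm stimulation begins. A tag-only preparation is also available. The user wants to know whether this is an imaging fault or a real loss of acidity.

Most people would first compare the fading with an illuminated control and, if it depends on ChR2, conclude that protons are escaping through the channel. That is the right approach for this preparation.

Predicting pH from proton permeability goes wrong when V-ATPase is active. In intact, untreated HEK293T cells, lysosomal ChR2 acidifies the lumen, and alkalinisation appears only when the pump is blocked. Raising pH in those cells without inhibitors calls for lysosomal NpHR3.0 and 594 nm light.

Here the organelles have been washed into a buffer with no ATP. The pump has no fuel and cannot respond to the channel opening. Protons can run from the acidic lumen into the neutral bath, so there is no reason to change tools or add a pump inhibitor.

1. Check that the organelles remain attached and in focus, since movement can mimic dimming.
2. Record a fresh field without blue light to measure spontaneous loss of acidity and bleaching by the imaging beam.
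3. Record a baseline in another field, then stimulate at 488 nm while reading pHrodo.
4. Repeat with the tag-only preparation, matching the illumination and the time since isolation.
5. For each recording, subtract the background and divide by the mean prestimulation signal to obtain F/F0.
6. If the tag-only organelles fade faster under blue light, reduce the power to the lowest level that still gives a clear ChR2 response.

A fall that starts with stimulation and exceeds both controls indicates alkalinisation, because pHrodo dims as pH rises. Equal fading in the tag-only preparation points instead to bleaching, light damage or background leak. Confirm the result with independent preparations, and calibrate the dye if you need pH units. State the buffer composition in the report, since the conclusion applies to lysosomes without ATP and should not be extended to living cells.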